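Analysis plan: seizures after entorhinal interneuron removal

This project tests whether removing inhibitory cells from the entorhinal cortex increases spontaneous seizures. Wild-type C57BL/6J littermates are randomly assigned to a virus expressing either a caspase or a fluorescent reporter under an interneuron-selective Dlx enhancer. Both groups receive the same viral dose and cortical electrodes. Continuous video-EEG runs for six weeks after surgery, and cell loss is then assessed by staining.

The natural first choice is to compare seizure frequency between the ablated mice and their control littermates, and that is what we will do. Such a comparison misleads when only the ablated animals carry a driver allele such as Vgat-FlpO, since those carriers may seize after surgery without losing any cells. Here the virus supplies the targeting and every mouse is wild type. Assignment is random and surgery is shared, so no additional genotype control is needed.

Scorers unaware of treatment will count seizures and confirm them on video. For each mouse and week, we will divide the count by the days of usable recording. The effect will be the mean daily rate in the caspase group minus that in the reporter group, with confidence intervals obtained by resampling whole mice. Weekly reporting will distinguish early clusters from a lasting increase.

A sustained excess with confirmed cell loss will be attributed to the ablation treatment, recognizing that early prolonged seizures may contribute to later ones.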